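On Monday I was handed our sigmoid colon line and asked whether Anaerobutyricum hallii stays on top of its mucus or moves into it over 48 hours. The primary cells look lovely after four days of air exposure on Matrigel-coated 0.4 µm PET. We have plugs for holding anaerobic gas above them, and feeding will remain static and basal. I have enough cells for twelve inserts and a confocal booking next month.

I need an intact epithelium under that mucus, and these inserts are unlikely to provide one once plugged and inoculated. However lovely in air, much of the sheet could be gone within a day. My first job is making collagen-filmed 8 µm PET, since the cells will not close over that pore size with Matrigel alone.

I'll prime it with 5 minutes of plasma, an hour of 5% aqueous 3-aminopropyltriethoxysilane, a wash, and 30 minutes of 1% glutaraldehyde, then let it dry. Next I'll cast 200 µL of neutralized collagen I at 1 mg/mL in a 12 mm mold, allowing half an hour at 37 °C. At least 5 hours at 40 °C collapses it into a film. I'll rinse it, tape it into oxygen-impermeable inserts, disinfect, and finish with 1% Matrigel.

Experience with this design is slim, and death tends to climb on day two. I'll spend these cells piloting old and new supports at 24 and 48 hours, confirming apical oxygen below 1% and scanning edge to edge for holes before interpreting bacterial positions.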